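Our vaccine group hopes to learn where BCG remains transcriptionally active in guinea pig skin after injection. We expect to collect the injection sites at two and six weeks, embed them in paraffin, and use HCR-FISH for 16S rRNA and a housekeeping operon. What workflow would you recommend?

A bacterium holds far more rRNA than any one mRNA, so glowing rods don't guarantee a readable operon. In mouse lung, even *M. tuberculosis* rRNA labeling is incomplete after heat retrieval alone. Digesting the envelope first adds bacilli and brings single operons within reach. This isn't established for BCG or skin, and success varies by laboratory.

Take an early site where the operon is known to be expressed, and probe it after your regular enzymes, alongside a negative control. If you see little beyond 16S, start here:

1. Combine 1 µg/mL amylase with 1:1000 pullulanase for an hour.
2. Change to 1% SDS for 15 minutes at ambient temperature.
3. Use 10 µg/mL proteinase K for 10 minutes, then 30 U achromopeptidase for 40.
4. Acidify with 0.2 M HCl for 2.5 minutes.
5. Give 1 mg/mL trehalose dimycolate hydrolase plus 1.5 mg/mL lysin B two hours, then 10 mg/mL lysozyme one hour.

Otherwise hold 37°C, always including 200 U SUPERase·In per 100 µL. Retrieve at 95°C for 15 minutes, confirm better signal than on the adjoining section, and treat both time points identically.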